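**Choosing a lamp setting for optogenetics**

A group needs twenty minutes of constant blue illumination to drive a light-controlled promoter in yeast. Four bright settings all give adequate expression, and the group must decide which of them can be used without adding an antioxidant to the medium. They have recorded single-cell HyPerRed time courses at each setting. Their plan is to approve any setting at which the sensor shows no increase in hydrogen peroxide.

Approve settings only after dividing baseline-normalized HyPerRed fluorescence by the mean baseline-normalized fluorescence of peroxide-insensitive C199S cells, recorded identically at each setting and time. Otherwise, the most oxidizing setting could look safest. Blue light bleaches the sensor, so raw traces can stay flat for around two minutes and then drop, faster under stronger light, while peroxide climbs. Evidence for that timing is sparse, so check your own traces.

Peroxide makes the sensor fade less than C199S. Assuming both bleach alike, withhold approval wherever the ratio rises convincingly above 1.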